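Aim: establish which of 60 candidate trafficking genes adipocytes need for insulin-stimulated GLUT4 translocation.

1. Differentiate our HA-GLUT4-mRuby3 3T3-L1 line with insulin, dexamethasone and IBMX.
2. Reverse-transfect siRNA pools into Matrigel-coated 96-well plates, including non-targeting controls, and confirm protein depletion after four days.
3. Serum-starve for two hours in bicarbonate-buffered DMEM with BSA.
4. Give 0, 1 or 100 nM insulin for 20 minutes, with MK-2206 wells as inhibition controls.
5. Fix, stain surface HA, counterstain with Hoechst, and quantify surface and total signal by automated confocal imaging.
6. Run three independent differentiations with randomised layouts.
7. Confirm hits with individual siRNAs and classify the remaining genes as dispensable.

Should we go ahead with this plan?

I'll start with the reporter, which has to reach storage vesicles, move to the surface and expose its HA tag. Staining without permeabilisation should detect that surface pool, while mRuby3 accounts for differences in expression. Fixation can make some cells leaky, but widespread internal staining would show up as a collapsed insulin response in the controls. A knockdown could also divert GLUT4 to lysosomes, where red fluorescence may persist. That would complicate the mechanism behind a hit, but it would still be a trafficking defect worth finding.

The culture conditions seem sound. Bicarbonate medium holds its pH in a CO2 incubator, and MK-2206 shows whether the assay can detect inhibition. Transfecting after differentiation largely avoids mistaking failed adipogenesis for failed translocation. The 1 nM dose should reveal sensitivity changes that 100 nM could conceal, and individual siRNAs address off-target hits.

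That leaves the step from reporter to adipocyte. Does tagged GLUT4 need the same genes as the native protein? It is added to an existing pool, and sorting machinery has limited capacity, so some may travel by routes that bypass the usual regulators. The tags could alter its interactions too. A well-depleted gene could then matter to endogenous GLUT4 while barely changing surface HA. MK-2206 would not warn us, because blocking Akt upstream should inhibit both forms. We cannot say how many genes this would affect, but step 7 would dismiss all of them.

I would run the 60 knockdowns in parental 3T3-L1 adipocytes instead, staining live, chilled cells with a validated antibody against extracellular GLUT4 and measuring total GLUT4 in parallel. Genes that remain negative there should be reported as showing no detectable requirement at the depletion achieved.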